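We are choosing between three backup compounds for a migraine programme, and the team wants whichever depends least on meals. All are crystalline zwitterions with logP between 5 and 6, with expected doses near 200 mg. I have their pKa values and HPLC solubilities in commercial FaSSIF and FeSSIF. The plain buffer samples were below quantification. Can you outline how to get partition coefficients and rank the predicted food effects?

A quick ranking could overpredict fasted exposure and select a compound that only appears indifferent to meals. Standard media contain no fatty acids. Oleic acid can remove about half of a lipophilic zwitterion's fasted solubility, while fed solubility can fall or rise severalfold depending on pH. The evidence is narrow, so measure the direction for each candidate.

First, make four media. The fasted base contains 3 mM taurocholate and 0.75 mM phosphatidylcholine, and its supplemented partner adds 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. The fed base contains 15 mM and 3.75 mM, and its partner adds 6.5 and 0.72 mg/mL, respectively. Mix ethanolic stocks, dry them, and redisperse in phosphate buffer, using acetate for pH 5.

Second, assay both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7. Record final pH and choose dilutions covering fivefold changes in either direction. Spend spare material on oleic acid alone rather than more buffer blanks.

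Third, fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki the corresponding coefficients, B the bile salt molarity, and W 55.6 M. Start from fasted pH 6.5 and fed pH 5. Above all, fit standard and supplemented pairs separately, because this equation cannot distinguish micelle compositions.

Fourth, examine the fasted residual and see where the other pH values depart from the fit. Since your blanks were unquantifiable, repeat with several plausible intrinsic solubilities.

Fifth, compare cell permeability in fasted and fed media at equal pH, below saturation. If it rises with micelle content, consider letting total concentration drive absorption.

Finally, simulate fasted and fed dosing with both sets and report both rankings. Lean on the supplemented ranking until fasted clinical data can test it. Fed agreement alone proves little when permeability limits absorption.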